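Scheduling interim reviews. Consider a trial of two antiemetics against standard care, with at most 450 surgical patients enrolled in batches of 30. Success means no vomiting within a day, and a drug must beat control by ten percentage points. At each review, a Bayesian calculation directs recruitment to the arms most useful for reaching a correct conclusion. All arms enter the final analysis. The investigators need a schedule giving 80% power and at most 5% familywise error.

Dropping arms by expected loss can inflate false positives even when total enrolment and the final rule stay fixed. The probable, though unconfirmed, cause is that a closed arm keeps its misleading early estimate. The size of the first stage must therefore be settled before any stopping threshold.

Model each arm as Beta(1 + successes, 1 + failures). A decision names the drugs that beat control by the margin, and P is the posterior probability of the likeliest decision. Continue the set of arms with the greatest expected increase in P, averaged over the next batch's beta-binomial outcomes.

First confirm by simulation that one analysis of 450 patients meets both targets with spare type I error, revising the size or margin otherwise. Then add dropping, still enrolling 450. Under the null, try first reviews at 30, 60, 90 and onward until familywise error is at most 5%. Recheck power.

Finally, replay the null and alternative simulations, stopping when the expected increase is at most C/Q, the stage cost divided by the loss from a wrong decision. Adopt the largest value meeting both targets, and validate it on new runs.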